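Fluorescent gelatin is meant to tell us how much matrix a cancer cell digests: you measure the dark holes that it leaves. But lower the kinase Pyk2 in glioblastoma cells and they can rip the coating, probably by pulling harder. Score those rips as digestion and you may miss a real inhibition.

Now think of counting macrophages on the walls of an embryonic brain's fluid cavities. No tissue surrounds them, so they come off during preparation and staining, making their surface density read low. In both cases, something has physically moved, and we read its absence as biology.

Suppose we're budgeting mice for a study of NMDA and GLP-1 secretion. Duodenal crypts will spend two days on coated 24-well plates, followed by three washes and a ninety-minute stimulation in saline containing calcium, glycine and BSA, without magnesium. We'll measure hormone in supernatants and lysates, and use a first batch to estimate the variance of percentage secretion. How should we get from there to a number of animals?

Before any arithmetic, notice that we're exposing an anchored population to new conditions and never looking at it again. If the anchorage gives way, our numbers record how much stayed behind. Like the macrophages, crypts might come off during handling, and uneven losses between wells would add scatter. Like the torn gelatin, their loss would resemble the activity we want, since a smaller lysate raises percentage secretion. We could spend extra mice measuring an artefact precisely.

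And established crypts can come off quickly without Mg²⁺, although GLUTag cells cope. Integrins probably need it, with calcium a poor substitute. Nobody has established a safe minimum, so keep 1.2 mM in washes and, by default, stimulations. Rehearse the entire assay at 1.2, 0.6, 0.3 and 0.1 mM, counting identical fields at both ends. Choose the lowest level that preserves attachment and normal secretion, and estimate your variance between mice in that buffer.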